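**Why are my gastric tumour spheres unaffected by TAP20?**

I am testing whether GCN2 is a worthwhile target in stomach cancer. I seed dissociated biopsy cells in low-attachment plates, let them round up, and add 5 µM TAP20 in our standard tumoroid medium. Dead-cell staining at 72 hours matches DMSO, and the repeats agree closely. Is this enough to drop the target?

**Best answer:** First look for Y-27632 in your medium. This ROCK inhibitor is added to keep cells alive, and it can also prevent the core death caused by GCN2 inhibition. Repeats in the same medium would all miss that. The evidence is sparse and from colon cultures, and results vary between labs, so test it in your own material.

1. Allow about three days for compact spheres to form, then wash out Y-27632. The necessary washout time is not established. Keep the medium rich, because spheres create their own nutrient gradients.
2. For every donor, run DMSO and TAP20, each with and without Y-27632. Make sure withdrawal is tolerated and that size and compaction stay comparable.
3. Stain live and dead cells at 72 hours. For core and rim separately, calculate corrected dead-cell fluorescence as integrated density − (object area × mean background). Compare each drug arm with its own DMSO arm. Extra death only without Y-27632 indicates masking.
4. Determine TP53 status and include a responsive wild-type spheroid control. Killing appears to require functional TP53, so mutant tumours may remain negative.
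5. Confirm core apoptosis by staining for cleaved caspase-3 or cleaved PARP.
6. If you still see nothing, check that TAP20 blocks starvation-induced ATF4. Glutamine restriction is no positive control, because labs report both killing and protection. If you explore it, include a starved vehicle arm, look for either outcome, and confirm any killing by GCN2 knockdown.
7. Measure growth separately. GCN2 can support proliferation in fed cells independently of ATF4, so absent ATF4 does not prove that GCN2 is idle. Inhibitors differ here, so check with knockdown too.

If the supplement was present, your current result should read "no killing detected in the presence of Y-27632; sensitivity undetermined."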